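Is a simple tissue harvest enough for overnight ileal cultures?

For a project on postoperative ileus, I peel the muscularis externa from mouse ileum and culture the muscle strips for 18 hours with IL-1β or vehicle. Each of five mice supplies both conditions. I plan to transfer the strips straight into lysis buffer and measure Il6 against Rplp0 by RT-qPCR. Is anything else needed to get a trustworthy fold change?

Your harvest is fine for this preparation. Lifting out the tissue becomes a problem when ileum is cultured overnight with its mucosa on. Villi then fall into the medium and may contain the only measurable response, so you would pellet them for a separate extraction and match segments for Peyer's patches. You are culturing peeled muscularis, which has no villi to lose. The tissue you are asking about is the strip itself.

Go ahead and transfer each strip into lysis buffer, and homogenize it promptly and thoroughly, since muscle is tough. Include the usual no-template and no-reverse-transcriptase controls, and check that IL-1β does not shift Rplp0 at equal RNA input.

Calculate ΔCq as Cq(Il6) − Cq(Rplp0). Subtract each mouse's vehicle ΔCq from its treated ΔCq to get ΔΔCq, and report 2^−ΔΔCq. Run a paired test on the ΔCq values with five biological replicates, averaging any duplicate strips within a mouse and condition first. Describe the outcome as the response of the ileal muscularis at 18 hours.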